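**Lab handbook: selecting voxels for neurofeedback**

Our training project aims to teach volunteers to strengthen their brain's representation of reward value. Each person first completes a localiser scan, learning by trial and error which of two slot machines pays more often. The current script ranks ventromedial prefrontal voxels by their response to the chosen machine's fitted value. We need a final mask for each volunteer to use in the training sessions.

Localiser maps arise while expected payoff and confidence grow together, so value-ranked voxels may reflect either.

1. Collect a 50–100% confidence rating between every choice and outcome, because performance cannot supply it.
2. Z-score confidence and chosen value within participant and run, making their coefficients comparable.
3. Enter both as cue modulators in one GLM without serial orthogonalisation, so they compete fairly.
4. Call the mask a value target only if value survives, or you risk training confidence instead. Failure leaves value coding unproven, as both signals may coexist.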